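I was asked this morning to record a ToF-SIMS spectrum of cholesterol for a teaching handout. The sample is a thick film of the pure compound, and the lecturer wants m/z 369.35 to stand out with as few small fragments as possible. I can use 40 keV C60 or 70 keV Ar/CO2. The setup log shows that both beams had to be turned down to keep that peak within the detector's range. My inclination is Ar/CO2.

Would the softer beam cost me anything I need? It would if I were short of counts, as in a single positive-mode pass over dried brain, where Ar/CO2 gives less m/z 369 than C60 and can almost lose the grey matter. But both beams already give more signal from this film than the detector can take. Extra yield buys me nothing, and the request is for low fragmentation, which is what Ar/CO2 provides. I will use it on a fresh spot at the reduced current and export the spectrum.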